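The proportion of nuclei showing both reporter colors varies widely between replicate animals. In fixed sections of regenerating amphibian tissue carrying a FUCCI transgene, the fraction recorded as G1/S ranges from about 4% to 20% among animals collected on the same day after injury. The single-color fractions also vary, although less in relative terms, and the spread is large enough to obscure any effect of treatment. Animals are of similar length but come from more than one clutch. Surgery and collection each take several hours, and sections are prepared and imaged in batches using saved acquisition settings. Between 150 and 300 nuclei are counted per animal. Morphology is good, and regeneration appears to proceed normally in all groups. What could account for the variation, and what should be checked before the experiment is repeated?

My best bet is inconsistent scoring of double positives, compounded by small counts. G1/S nuclei are dim in one or both channels, so small intensity shifts move many across a threshold.

1. Batch effects come first. Saved settings don't control fixation, section storage or laser output. Standardize these, and set thresholds against reporter-negative tissue in each batch.
2. Sampling adds considerable noise. With 200 nuclei and a true fraction of 10%, chance alone gives roughly 6% to 14%. Count at least 1,000 across several sections at a fixed distance from the injury, separating tissues and checking in z for overlapping nuclei.
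3. Clutches may differ in transgene expression or regeneration rate. Use one clutch, or balance clutches across treatments.
4. Timing may matter if cells reenter the cycle together. Stagger collection to match surgery order, and interleave the groups.
5. With axolotl FUCCI, G2/M cells can also show both colors, inflating the G1/S count. This may not hold in your line or tissue, so check for double-positive mitoses.

Before using more animals, plot the existing values against batch, clutch and time since injury. Then reimage spare sections from the three highest and three lowest animals in one session and count them blind. If the values converge, the problem is imaging or sampling. If they stay apart, suspect fixation or biology, with clutch or timing patterns favoring biology.

In the repeat, add an EdU pulse a few hours before collection as an independent check, and use it as the main readout if double positives remain unstable. If mitoses show both colors, extend labeling to span G2 and M (try 12 hours, confirming that mitoses are labeled and few G1 nuclei are). Then score EdU-negative double positives as G1/S and EdU-positive ones as G2/M.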